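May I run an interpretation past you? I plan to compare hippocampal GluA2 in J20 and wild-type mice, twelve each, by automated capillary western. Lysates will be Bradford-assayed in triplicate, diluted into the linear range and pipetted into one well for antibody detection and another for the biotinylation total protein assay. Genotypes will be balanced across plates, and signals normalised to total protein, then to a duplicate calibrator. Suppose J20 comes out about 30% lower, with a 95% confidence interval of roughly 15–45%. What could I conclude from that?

I first wonder about the separate wells, since total protein cannot correct a pipetting or capillary error unique to the antibody well. But both come from the same lysate, and those errors should be roughly 10% and unrelated to genotype. With balanced plates, they widen the interval you already have, and are very unlikely to create a 30% deficit across twelve mice per group.

Next I consider the reagents. Detergent can bias Bradford readings and leave some membrane protein unextracted, while heating can aggregate GluA2. Those effects would have to differ substantially by genotype, which seems unlikely with identical handling. Biotin labels proteins broadly, so transgenic APP should barely move the denominator, and the separate well keeps it away from the antibody's epitope. The calibrator rescales both genotypes equally, and working in the linear range guards against compression.

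I would conclude that J20 hippocampal lysates contain about 30% less GluA2 relative to total protein, with reductions of roughly 15–45% compatible with the data. That is good evidence of a real decrease at the age tested. It would not tell me whether each neuron has less GluA2 or neurons and synapses have been lost, or whether surface expression or Q/R editing has changed.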